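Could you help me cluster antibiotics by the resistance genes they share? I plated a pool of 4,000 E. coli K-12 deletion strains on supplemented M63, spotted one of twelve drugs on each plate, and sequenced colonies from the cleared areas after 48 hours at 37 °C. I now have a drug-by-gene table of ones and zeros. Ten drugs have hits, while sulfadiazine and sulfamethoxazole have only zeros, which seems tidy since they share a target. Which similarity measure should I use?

Change those two rows from zeros to missing values before you cluster anything. Both drugs are sulfonamides, and mutants that resist them can grow so slowly inside the zone that they need about a week to appear. Two days generally serves for other classes. Your matching rows may reflect only a shared delay, and no similarity measure can repair that.

1. Replate both drugs with about ten million cells per 10 cm plate. Cells per strain under selection equal (cells plated / strains) × (selective band area / plate area). With a band of roughly 200 mm² just inside the zone edge, you will have about 60.

2. Prepare parent-only plates too, and keep them equally long. They show the background from spontaneous mutation or fading inhibition.

3. Protect the agar from drying, photograph it at 48 hours, and score it on day seven. This is the step that matters most. Neither a finished lawn nor normal mutant growth without drug justifies stopping sooner. The minimum wait is unknown, so take daily counts to check that the library's excess over the controls has levelled off.

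4. Sequence up to about 48 colonies per plate, and call a gene only if at least two separate colonies carry its deletion.

5. Mix each candidate 1:500 with the parent and repeat the assay, again for seven days. Test four colonies from inside the zone. Recovering the candidate three or four times is strong confirmation.

6. Fill in the rows and cluster using Jaccard similarity, which is the number of shared hits divided by the number of genes hit by either drug.

If a row is still empty, leave it out of the clustering and label it "no resistance detected under these conditions". Very small effects, essential genes and deletions that disrupt their neighbours can still escape this screen.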